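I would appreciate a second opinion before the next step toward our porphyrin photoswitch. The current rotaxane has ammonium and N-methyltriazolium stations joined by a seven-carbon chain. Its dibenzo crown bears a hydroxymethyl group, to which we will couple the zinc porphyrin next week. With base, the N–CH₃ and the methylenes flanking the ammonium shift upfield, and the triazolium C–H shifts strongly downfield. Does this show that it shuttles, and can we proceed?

Your crown carries only a hydroxymethyl group so far. A downfield methyl is expected once a flexibly tethered porphyrin is present, probably because it folds over the vacant triazolium and provides shielding that shuttling removes. This sample has no such pendant, so the upfield methyl is the normal sign of the crown's arrival, and your other signals agree. Record it as switched, add acid to confirm that the original spectrum returns, and proceed with the coupling. Save these spectra as the porphyrin-free reference for your final compound.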